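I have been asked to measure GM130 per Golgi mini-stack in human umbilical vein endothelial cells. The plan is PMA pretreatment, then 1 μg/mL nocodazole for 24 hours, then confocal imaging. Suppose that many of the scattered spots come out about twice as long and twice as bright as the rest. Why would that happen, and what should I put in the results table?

Mini-stacks can stay paired in these cells, so counting spots would understate stacks and overstate GM130 in each. Whether pairs are linked or just passing neighbors is unknown, and my long spots might include many large singles. Labs disagree too, so I can't borrow a fraction.

I'll plot length against intensity and inspect some long spots by super-resolution. If they are pairs, I'll try dividing total signal by a stack count estimated from lengths in single-stack units, though that is unproven. Until then, my table will say "GM130 per object."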